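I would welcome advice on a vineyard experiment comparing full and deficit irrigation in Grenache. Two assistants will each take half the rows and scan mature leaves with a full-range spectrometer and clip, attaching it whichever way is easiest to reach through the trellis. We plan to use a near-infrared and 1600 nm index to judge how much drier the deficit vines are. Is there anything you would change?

Standardise the leaf face. In durum wheat flag leaves, the underside reads wetter on such indices, so mixing faces can mimic an irrigation effect. Vines may behave differently, so first scan both faces of about 20 leaves per treatment. Calculate your index and equivalent water thickness, fitted with the PROSPECT 5 model, and compare each measure's paired face gap with its treatment gap. Thickness shows no detectable face effect in durum, but use it for mixed vine scans only if its gap proves negligible. For the main survey, have both assistants scan and record the upper face.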